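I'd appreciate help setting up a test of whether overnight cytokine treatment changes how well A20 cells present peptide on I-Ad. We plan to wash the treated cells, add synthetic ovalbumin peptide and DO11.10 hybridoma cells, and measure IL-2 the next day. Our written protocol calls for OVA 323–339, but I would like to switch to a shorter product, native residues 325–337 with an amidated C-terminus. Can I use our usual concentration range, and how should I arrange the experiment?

Make the switch and keep your usual molar range.

Shortening this epitope causes trouble when the cut removes the native residues three and four places ahead of the core, which starts at 329. A synthetic peptide beginning at 327 is roughly sevenfold less potent for DO11.10, and glycines in the missing positions repair only part of that. Your product begins at 325, so all four flanking residues are present. It is as active as 323–339, even with the overlapping 327–335 register inside it, and needs no redesign.

1. Check that the supplier's certificate shows the expected mass for the amidated 13-residue peptide.
2. Prepare the stock using its own molecular weight and net peptide content. Copying the old protocol's micrograms per milliliter would change the molar dose. Freeze single-use aliquots.
3. Treat the A20 cells overnight with cytokine or vehicle. Wash both groups thoroughly and count viable cells, so that each well gets the same number.
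4. Make a threefold peptide dilution series covering your normal range, from baseline to plateau. Use this one series for both groups, in triplicate.
5. Add the same number of DO11.10 cells to every test well. Include wells without peptide for each treatment, and wells without the hybridoma to reveal any background from the presenting cells.
6. Incubate for your standard period, collect the supernatants and measure IL-2 against a standard curve, diluting any samples that exceed its range.
7. Fit each titration for its half-maximal concentration and its plateau. Compare treated with untreated cells within each run, and repeat on separate days.

Read a shift between those curves as you would with the longer peptide, as an effect of treatment on the cells' ability to stimulate the hybridoma. Enter amidated 325–337 in the protocol and run the experiment as planned.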